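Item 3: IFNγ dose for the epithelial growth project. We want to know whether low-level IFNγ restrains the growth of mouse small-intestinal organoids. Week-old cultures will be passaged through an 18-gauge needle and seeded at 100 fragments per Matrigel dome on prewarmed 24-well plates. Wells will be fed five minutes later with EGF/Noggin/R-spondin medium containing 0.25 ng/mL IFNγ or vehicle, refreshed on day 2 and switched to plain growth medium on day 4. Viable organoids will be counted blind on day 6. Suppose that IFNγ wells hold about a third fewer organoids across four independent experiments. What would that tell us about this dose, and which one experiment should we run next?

It helps to follow both sets of wells from the moment of passage. They come from the same cultures, pass through the same needle and receive the same medium changes. Fragment numbers will vary between domes, but that should not favour vehicle across four independent experiments, and blind counting guards against biased scoring. Five minutes is a short setting time, though small domes on warm plates usually manage, and both groups share it. A consistent loss of a third is therefore probably a real effect of IFNγ.

Now consider what else they share. Every fragment has just been torn from an organoid when treatment begins, and it must reseal and survive before it can grow. The vehicle wells show what that injury does alone, but they cannot show whether injury makes cells vulnerable to a dose that intact epithelium would tolerate. No well in this design first meets IFNγ after recovering.

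The measurement matters too. A count mostly tells us how many fragments became organoids. One that grows at half speed still counts as one, whereas a fragment that dies on the first day disappears from the total. Slow growth could leave some too small to score, but counts cannot separate that from death. The two days without cytokine also let survivors catch up, while lost fragments stay lost. A dose series with the same timing would carry the same ambiguity, so what we need to vary is when exposure starts.

We could be fairly confident that 0.25 ng/mL reduces organoid establishment from freshly passaged fragments, but growth restraint would remain unproven, with a risk that the effect depends on passage injury. Next, run one timing experiment, giving this dose on days 0–4 or days 2–6, each with matched vehicle. Image the same organoids daily, scoring survival separately from size increase during exposure.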